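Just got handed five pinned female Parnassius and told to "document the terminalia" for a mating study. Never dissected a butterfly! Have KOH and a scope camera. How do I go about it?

Before using KOH, check under each abdomen for a sphragis, the hard mating plug left by the male. It is key evidence for your study, and KOH can damage it. Photograph it from below and from the side with a scale and labels. Record absences too, though they don't prove virginity.

Ask whether those photographs suffice. If not, practise on a spare butterfly, then detach each abdomen, ease off and keep the sphragis, and soak the abdomen overnight in 10% KOH at room temperature, wearing gloves and goggles.

Rinse, slit one side in water, and free the terminal segments with the saclike bursa attached. Photograph any spermatophore remains before cleaning, then the genital opening and ovipositor lobes. Store everything in a labelled glycerol microvial.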